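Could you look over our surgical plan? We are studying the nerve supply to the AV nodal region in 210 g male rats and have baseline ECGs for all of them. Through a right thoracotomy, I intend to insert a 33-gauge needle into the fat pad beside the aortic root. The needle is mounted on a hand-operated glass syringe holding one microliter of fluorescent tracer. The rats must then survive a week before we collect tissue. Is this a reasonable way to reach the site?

Yes, keep the needle. The serious trouble at this site comes during electrosurgical ablation, when current makes an embedded needle cling to myocardium, which then tears on withdrawal. That is the reason for making AV block with a blunt 0.8 mm surface electrode, although labs disagree about how badly needles perform. Yours is on a glass syringe and carries no current, so tissue will not coagulate onto it. An ordinary microinjection is appropriate.

1. Anesthetize, ventilate and provide analgesia according to your approved protocol.
2. Hold the right auricle aside with a swab so that you can see both the pad and the aorta.
3. Enter the pad at a shallow angle, pointing away from the vessel.
4. Inject slowly, and wait about a minute to limit backflow.
5. Withdraw along the same line, blot any stray tracer and press gently on any oozing.
6. Close once the field is dry and the ECG matches baseline.

In your first few animals, confirm that recovery is uneventful and that sections show the deposit confined to the pad.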